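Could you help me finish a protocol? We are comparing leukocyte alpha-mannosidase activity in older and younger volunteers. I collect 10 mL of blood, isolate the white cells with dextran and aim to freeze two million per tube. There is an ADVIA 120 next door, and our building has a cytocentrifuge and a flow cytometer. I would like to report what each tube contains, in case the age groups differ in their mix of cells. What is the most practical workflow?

Above all, measure the isolated cells' composition by flow cytometry with lineage markers, or on a stained cytospin if rough monocyte figures will do. Running an ADVIA differential on the suspension is tempting, but dextran isolation causes neutrophils to lose myeloperoxidase, the enzyme it uses to identify them. It will report too few neutrophils and too many monocytes, possibly without a warning.

1. Before adding dextran, obtain each volunteer's own count and differential. The analyser is fine for fresh blood.
2. Keep the timing identical between groups and the spins few.
3. Read the suspension's concentration from the baso channel, whose nuclear measurement is unaffected. At five million cells per mL, you would need 0.4 mL per tube.
4. Multiply each flow or cytospin fraction by two million, and record its source.
5. Report activity per leukocyte alongside those fractions, because protein mostly reflects leftover red cells.

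Composition matters because monocytes carry roughly two to five times the lysosomal activity of lymphocytes. Expect some lysosomal enzyme to escape during isolation as well.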